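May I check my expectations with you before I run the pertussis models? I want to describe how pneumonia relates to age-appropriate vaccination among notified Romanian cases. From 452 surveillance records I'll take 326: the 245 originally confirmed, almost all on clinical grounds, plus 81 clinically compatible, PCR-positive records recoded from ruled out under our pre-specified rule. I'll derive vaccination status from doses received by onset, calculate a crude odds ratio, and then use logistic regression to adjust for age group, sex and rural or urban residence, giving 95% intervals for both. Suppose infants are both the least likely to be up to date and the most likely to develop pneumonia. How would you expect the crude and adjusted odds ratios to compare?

The 81 recoded records catch my eye first, since they are a quarter of your sample. Could they manufacture an association? That would need their inclusion to depend on vaccination and pneumonia together, or many of them not to be pertussis. But your rule was fixed beforehand and rests on compatible illness plus a positive PCR, so they are, if anything, more securely diagnosed than the clinically confirmed majority. If they are simply younger or older, the age adjustment deals with that. Leaving them out would discard real cases, so I'd use all 326.

Age is what should move the estimate. Infants will be overrepresented among those not up to date, and they bring a higher pneumonia risk whatever their vaccination status. The crude comparison therefore credits vaccination with some of the advantage of being older. Comparing within age groups takes much of that away, and I'd expect sex and residence to contribute less.

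So the crude odds ratio should look more protective, and the adjusted one should be higher, most likely closer to 1. Purely as an illustration, 0.3 might become 0.5 or 0.6, with the size of the shift depending on how strongly infancy is tied to each variable. If vaccination does reduce severity, the adjusted estimate should remain below 1, though its interval will probably be wider and may include 1. I'd present both, with the adjusted figure as your main description of the association among notified cases.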